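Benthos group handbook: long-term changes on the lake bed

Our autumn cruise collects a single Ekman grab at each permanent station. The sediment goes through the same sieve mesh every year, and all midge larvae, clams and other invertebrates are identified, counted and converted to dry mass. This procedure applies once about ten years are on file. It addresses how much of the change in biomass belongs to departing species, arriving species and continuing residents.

1. Confirm that effort was constant and individuals were counted. Bulk weights cannot be divided animal by animal.

2. Halve every grab on the computer. With N animals, draw k from Poisson(N/2), redrawing unless it lies between 1 and N − 1. Pick k without replacement for A, leaving B. This step matters most, because no decline can occur within one grab. Mixing two years and redealing their totals would reproduce a uniform decline in full, leaving nothing after subtraction.

3. Partition A against B, then B against A, to obtain lag-zero controls. Loss is minus the mass of species confined to the first, gain is the mass of those confined to the second, and residents account for the remaining change.

4. Partition across years with the same halves, matching A to A and B to B. Express results per half-grab, since whole grabs have proportionally less noise.

5. Start from each of the first five years, retain lags with at least two year pairs, and try other windows. This stops one odd autumn from dominating.

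6. Regress each component on lag, controls included, with random effects for station, starting year and comparison year. Apply sign(x)√|x| if residuals have heavy tails. Real change appears as movement away from lag zero.

7. Fit 1,000 random subsets in which no station-year appears twice, because comparisons sharing a grab are dependent. Report the median and the 2.5th and 97.5th percentiles.

8. Refit without controls to learn whether they alone produce the slope. Then omit species found at under 10% or 30% of stations to gauge their influence.

9. Graph controls and coverage (about 1 − singletons/N) by year, since noise changes as animals become scarcer.

10. Compare controls with any duplicate grabs. Evidence for their equivalence is limited, and patchy beds may be noisier than halves suggest.

11. Describe lost species as undetected. They may merely be scarce, and halving cannot account for weather effects on the catch.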